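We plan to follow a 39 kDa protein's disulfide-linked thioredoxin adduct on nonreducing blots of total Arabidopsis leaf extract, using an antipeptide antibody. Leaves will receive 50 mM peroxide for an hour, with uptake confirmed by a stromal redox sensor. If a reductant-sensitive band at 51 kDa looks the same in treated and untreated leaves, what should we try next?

Poor peroxide entry is the usual worry, but your sensor covers that.

Ask instead whether mobility alone has named the band. Different species can run together, and the expected one gets the credit. Salt-folded intact DNA, for instance, masquerades on gels as a shorter cleavage product.

Here the Rubisco large subunit overlaps your adduct, and its steady signal could suggest a permanent linkage or mask a real response.

Leaving out reductant can increase nonspecific signal at Rubisco, although the evidence is limited and the reason unknown. Suspect that before raising the dose. Align the band with a total protein stain, then blot a target knockout without reductant. If the band remains, it is off-target, so deplete Rubisco and repeat the peroxide comparison before calling anything an adduct.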